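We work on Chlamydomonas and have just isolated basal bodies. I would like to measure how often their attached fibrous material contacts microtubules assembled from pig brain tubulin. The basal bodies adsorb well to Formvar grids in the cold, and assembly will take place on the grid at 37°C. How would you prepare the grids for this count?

Most people would block on ice and proceed directly to tubulin, but that can leave the warmed film able to trap microtubules, creating accidental contacts. Prewarming in buffer adds no protective coating.

After your cold block, give the grids 15 minutes at 37°C on 10% goat serum containing protease inhibitors (1:100). Rinse, then start assembly. Experience with this is limited to one system, so test it without basal bodies. Alongside unblocked and cold-only grids, those blocked twice should look nearly bare. If they do not, block longer in the warmth and check again.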